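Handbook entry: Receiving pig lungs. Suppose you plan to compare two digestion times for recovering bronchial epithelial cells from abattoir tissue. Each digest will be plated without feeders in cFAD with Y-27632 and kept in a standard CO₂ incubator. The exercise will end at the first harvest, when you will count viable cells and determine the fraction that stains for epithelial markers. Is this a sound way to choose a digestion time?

Yes. Ambient oxygen is a concern when pig airway cells undergo long feeder-free expansion and must then differentiate, because by about passage 30 their differentiated cultures can break up. This exercise stops at initial recovery, for which ambient culture with Y-27632 is fine.

1. Divide each donor's bronchial tissue into comparable, weighed portions. Pairing keeps donor differences from being mistaken for an effect of digestion.

2. Digest for the two chosen times, and plate on collagen I at 10 µg/cm² in cFAD with 10 µM Y-27632. Identical plating gives both digests the same chance to attach.

3. Keep all flasks at 37 °C and 5% CO₂ in the standard incubator. Low oxygen would hardly alter their growth rate.

4. Harvest on the same day, before either culture is confluent. Crowding could hide a difference in yield.

5. Count viable cells and stain for p63 and cytokeratin, since a total count may include fibroblasts.

Proceed as planned, and choose the time that gives more viable epithelial cells per gram of tissue.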